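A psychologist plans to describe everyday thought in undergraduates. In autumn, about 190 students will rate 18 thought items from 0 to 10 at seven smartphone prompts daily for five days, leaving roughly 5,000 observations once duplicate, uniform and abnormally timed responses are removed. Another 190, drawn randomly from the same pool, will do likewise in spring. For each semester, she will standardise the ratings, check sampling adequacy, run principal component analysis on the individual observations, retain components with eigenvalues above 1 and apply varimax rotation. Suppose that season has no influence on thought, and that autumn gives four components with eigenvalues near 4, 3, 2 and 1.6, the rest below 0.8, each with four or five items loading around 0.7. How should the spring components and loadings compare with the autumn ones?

Principal component analysis responds to the correlations among ratings. With random draws from one pool, identical procedures and no seasonal effect, both semesters estimate the same correlation matrix, so the question is how far sampling error could move the solution.

One concern is that the 5,000 observations come from only 190 people, and chance features of those people could resemble structure. If the items were unrelated, independent observations would give eigenvalues between roughly 0.9 and 1.1. Clustering would widen that range, but would still give a smooth decline, without four clean item groups and a drop from 1.6 to below 0.8. Even treating each student as a single observation gives eigenvalue standard errors of only about 10%, and repeated prompts improve on that. The fourth component is therefore unlikely to fall below 1, or the fifth to rise above it.

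The ratings also reflect habits of scale use, and pooling mixes stable differences between students with momentary changes. A tendency to rate everything highly could enlarge the first component, but would hardly create four distinct clusters. This mixture affects what the components mean, but it should be the same in both semesters and so would not spoil their agreement.

Finally, components of similar size can mix or exchange places between samples. Here the four-dimensional space is well separated from the remainder, and strong loadings on distinct item groups give varimax a clear solution. Only order and sign are likely to change.

Spring should therefore reproduce the same four components, with eigenvalues within a few tenths of autumn's and about 59% of the variance explained. The same items should load near 0.7, generally within roughly 0.05–0.1 of their autumn values. Once components are matched by content and their signs aligned, congruence coefficients should be around 0.95 or higher.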